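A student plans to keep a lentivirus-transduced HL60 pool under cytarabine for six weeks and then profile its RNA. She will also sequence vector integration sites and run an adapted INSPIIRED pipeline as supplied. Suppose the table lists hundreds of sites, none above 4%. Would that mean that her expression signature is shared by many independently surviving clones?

**1. What could a quick "yes" get wrong?**

It could credit many clones with one clone's signature. The pipeline's 95% BLAT identity cutoff works for most HL60 clones, but it can almost erase an occasional real site, even a dominant one. The remainder then looks polyclonal.

**2. How should she look for a missing clone?**

She should refilter the same alignments at 95%, 80% and no cutoff, and inspect any site that jumps. Steady results clear only the cutoff, so she should also compare with the BWA-based IS-Seq pipeline, compare counting methods, and test known mixtures of a single-copy clone in polyclonal DNA.

**3. What should she do with the outcome?**

If a site is being lost, she should adopt all of IS-Seq, including its libraries. Corrected shear-length counts can put a three-quarters clone near half, so she should count large clones by unique molecular identifiers or, failing that, raw reads, allowing for up to about ten percentage points of shortfall. She should call the signature polyclonal only if the leading sites stay small throughout.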